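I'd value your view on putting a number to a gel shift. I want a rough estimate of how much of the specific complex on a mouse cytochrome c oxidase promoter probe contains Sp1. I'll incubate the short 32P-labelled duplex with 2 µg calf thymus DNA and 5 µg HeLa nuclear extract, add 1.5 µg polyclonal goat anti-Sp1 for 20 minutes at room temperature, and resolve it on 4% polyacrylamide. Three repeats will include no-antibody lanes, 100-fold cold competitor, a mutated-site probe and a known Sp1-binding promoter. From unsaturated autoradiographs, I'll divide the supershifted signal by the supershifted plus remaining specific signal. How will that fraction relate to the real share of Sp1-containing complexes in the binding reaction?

I first wonder whether the antibody could bind the probe and mimic a supershift. It would have to capture a meaningful amount of labelled duplex despite 2 µg of competing calf thymus DNA. That is unlikely for an anti-Sp1 IgG, and nonspecific binding would also appear with the mutated probe, so I set it aside.

Next I consider incomplete shifting. The 1.5 µg of IgG is about 10 pmol, against a rough estimate of tens of femtomoles of Sp1, so antibody should be in excess even if only a small part is specific. Some complexes could still escape recognition, be disrupted or stick in the well. That would matter if the supershifted plus remaining signal fell well below the specific signal without antibody, which the planned lanes will show. Because each complex carries one labelled probe, signal counts complexes regardless of their size.

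I therefore expect the fraction to be a reasonable rough estimate of the Sp1-containing share, erring somewhat low if anything. With total signal conserved and efficient shifting on the known Sp1 promoter, I'd report it as approximate. The unshifted remainder may well contain other GC-box proteins such as Sp3.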